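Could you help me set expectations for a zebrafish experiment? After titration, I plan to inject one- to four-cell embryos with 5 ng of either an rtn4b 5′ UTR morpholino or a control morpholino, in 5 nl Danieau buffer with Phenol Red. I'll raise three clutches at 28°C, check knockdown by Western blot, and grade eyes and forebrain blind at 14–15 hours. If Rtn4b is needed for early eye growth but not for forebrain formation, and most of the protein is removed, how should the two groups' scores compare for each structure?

At 14–15 hours, embryos have roughly 10–12 somites, and the optic vesicles have grown out from the forebrain. An early growth defect can therefore be seen, although it must be judged from vesicle size, since lenses and pigment are not yet present.

The injection itself is the first possible source of damage. A 5 nl bolus is large, but only about 2–3% of the embryo's volume. Danieau buffer is a mild salt solution, and Phenol Red is well tolerated at tracer concentrations. Needle injury, dye, volume and incubation are shared by both groups, and none should selectively shrink the eyes of one.

The morpholino is less inert. Some sequences bind unintended RNAs or activate p53, killing neural cells, and a control of different sequence does not reproduce this. To change the prediction, such toxicity would have to visibly distort the forebrain by 15 hours. That is possible, but 5 ng is a moderate dose chosen after titration, and this cell death is usually much more conspicuous towards the end of the first day. There is no particular reason to expect it to dominate here. A slight developmental delay could also make the vesicles look small, but counting somites readily separates delay from reduced growth.

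Under the stated hypothesis, the rtn4b group should have clearly worse eye scores, with smaller optic vesicles in many embryos and some spread in severity, while forebrain scores should be mostly normal and overlap those of controls. The forebrain should be graded on its midline portion, excluding the attached vesicles, so that the eye defect is not counted twice. The Western blot will establish protein loss, and rescue with rtn4b mRNA lacking the targeted UTR would tie the eye phenotype to that loss.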